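Dear student,

Anyone scoring pollen would assume that a round, stained object is a living grain. But some varieties bear little balloons, probably of escaped cytoplasm, which take the same dye and push the apparent viability above the truth.

Microbiologists similarly take dark patches for biofilm, although bacteria unable to build any can clump when viruses burst their neighbours. In each case, a count made on looks collects things that don't belong. Now consider your project.

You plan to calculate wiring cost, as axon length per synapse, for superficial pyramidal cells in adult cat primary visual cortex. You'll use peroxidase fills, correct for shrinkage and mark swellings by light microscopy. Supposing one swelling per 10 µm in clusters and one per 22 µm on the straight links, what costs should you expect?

Your marks also depend on looks, and your balloons are swellings containing mitochondria but no vesicles. Including them spreads the cable over too many synapses and makes the links seem cheap. Unlike the pollen and biofilm intruders, they have no established size cutoff.

Only about half of linking swellings form synapses, against nearly all in clusters, so divide the spacings by 0.55 and 1 respectively. Expect about 40 µm per synapse on links and 10 µm in clusters. The calibration is thin, so let the linking fraction run from 0.4 to 0.7, and quote about 31 to 55 µm beside your estimate.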